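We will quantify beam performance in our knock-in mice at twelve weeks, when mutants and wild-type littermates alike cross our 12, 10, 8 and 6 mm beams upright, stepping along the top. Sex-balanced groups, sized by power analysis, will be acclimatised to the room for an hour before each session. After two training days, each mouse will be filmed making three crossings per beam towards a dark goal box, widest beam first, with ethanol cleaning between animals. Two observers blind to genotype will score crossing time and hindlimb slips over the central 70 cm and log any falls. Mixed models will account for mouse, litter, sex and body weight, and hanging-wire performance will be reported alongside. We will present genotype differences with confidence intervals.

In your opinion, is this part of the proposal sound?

Picture one mouse with poor coordination, and consider how its difficulty becomes a number. It misplaces a hind paw, the paw drops off the edge, the camera records it, and an observer counts a slip. That chain would break if mutants straddled the beam and dragged themselves along, because a badly affected animal could then register very few slips, though evidence that crawling hides deficits is mixed across labs. Here, however, both genotypes step upright along the top at the test age and on all four widths, so we are counting the same event in both groups.

Could the deficit escape into something else? A cautious mouse might slow down to avoid slipping, but we record time as well as slips. It might fall, but falls are logged, and since these animals are known to cross, lost trials should be rare. Hesitation at the start or near the goal box lies largely outside the central 70 cm. Pauses along the way could still lengthen a crossing, although the slip counts and films let us see whether slowness comes with faulty stepping.

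We should also ask what could enter the score besides coordination. Heavier mice may find narrow beams harder, but weight is in the model. Weakness could cause slips, and the hanging-wire results help us interpret that possibility. Running the widest beam first ties width to practice and fatigue, yet both genotypes get the same sequence, and our aim is to compare them rather than isolate a pure width effect. Training and acclimatisation reduce novelty, while cleaning limits scent trails. Finally, the twelve crossings are grouped by mouse and litter, so they do not masquerade as independent animals.

I consider this part of the proposal sound and would go ahead as planned. The main risk, that mutants cross in a way that hides their errors, is answered by what we already know about their gait. I am fairly confident that the results will fairly describe genotype differences in beam performance at twelve weeks.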